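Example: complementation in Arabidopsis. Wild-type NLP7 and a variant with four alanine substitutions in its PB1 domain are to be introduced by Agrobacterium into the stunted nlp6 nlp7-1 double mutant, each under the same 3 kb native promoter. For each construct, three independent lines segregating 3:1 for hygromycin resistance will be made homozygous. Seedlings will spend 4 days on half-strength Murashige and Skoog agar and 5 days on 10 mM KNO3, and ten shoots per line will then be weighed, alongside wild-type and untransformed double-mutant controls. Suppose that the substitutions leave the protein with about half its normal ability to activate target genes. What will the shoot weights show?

It is tempting to expect half the activity to give half the rescue. That requires the two constructs to supply equal amounts of protein, and growth to rise in proportion to NLP7 activity.

The shared promoter does not secure the first condition. Each line has its own insertion site, and 3:1 segregation indicates one locus, which may still contain several T-DNA copies or be partly silenced. Only a twofold excess of variant protein would roughly offset the defect, and independent transformants commonly differ by that much or more. These differences would average out over many lines, but not reliably over three. Weighing ten shoots measures each line more precisely without removing its expression bias.

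The second condition is also doubtful. Shoot weight levels off once nitrate assimilation is sufficient for growth, and the largely recessive behaviour of nlp7 mutations suggests that half a normal dose goes a long way. Losing NLP6 reduces that margin, but other NLPs remain, nitrate is plentiful, and five days gives a small growth-rate deficit little time to accumulate. The stunted control shows that complete loss is detectable, but says little about a halving.

The likeliest result is therefore that both constructs rescue substantially, with variant lines much heavier than the double mutant and overlapping the wild-type-construct lines. The variant may average somewhat lower, particularly in weakly expressing lines, but a clean halfway value is unlikely, and full rescue would not show that the PB1 residues are dispensable. To expose the defect, NLP7 transcript and preferably protein should be measured in a larger set of lines, and the constructs compared at matched, near-native expression. Induction of direct targets such as NIA1 and NIR1 within about an hour of adding nitrate should reveal it more clearly than weight.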